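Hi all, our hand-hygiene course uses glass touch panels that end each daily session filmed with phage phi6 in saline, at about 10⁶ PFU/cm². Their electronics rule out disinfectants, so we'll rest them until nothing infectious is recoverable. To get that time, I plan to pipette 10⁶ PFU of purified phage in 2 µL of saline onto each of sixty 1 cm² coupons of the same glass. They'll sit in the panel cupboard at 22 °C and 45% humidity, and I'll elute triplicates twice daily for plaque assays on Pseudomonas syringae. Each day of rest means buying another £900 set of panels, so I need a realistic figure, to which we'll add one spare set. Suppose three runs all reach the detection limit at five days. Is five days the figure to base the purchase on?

The glass, cupboard and suspending liquid all match, so I can't fault those. Twice-daily sampling is fine for a decision made in whole days, and three agreeing runs make chance an unlikely explanation. But they would also agree if the coupons consistently misrepresented the panels.

Is the deposit the same? Both nominally carry 10⁶ PFU/cm², yet 2 µL won't cover a coupon. If I assume a spot 2 to 3 mm across, it occupies about 3 to 7% of the surface, making the phage roughly 15 to 30 times more crowded than in the film. It dries into a compact salt deposit, perhaps with a concentrated rim.

Which way would that push survival? A deep drop dries slowly, holding an enveloped phage longer in damaging brine, but leaves crystals and aggregates that can shelter survivors. A very thin film passes through the brine stage quickly, then leaves the phage more exposed. At 45% humidity, I'd expect the drop to lose most of its water within an hour, so nearly all of the five days is spent in the residue. That makes me lean towards sheltering, with a risk that the spots overstate the rest needed. Still, this humidity is close to where salt crystallises, and the two deposits could retain water differently, so I can't be sure of the direction.

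The spare set doesn't resolve this. Every unnecessary day still costs £900, while an underestimate could use up the spare immediately. Matching the deposit costs very little by comparison.

I'm confident that five days from droplets isn't a sound purchasing figure, though I can't say how far off it is. I'd run the time course on coupons filmed the same way as the panels, at 10⁶ PFU/cm², and buy for that clearance time plus the planned spare.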